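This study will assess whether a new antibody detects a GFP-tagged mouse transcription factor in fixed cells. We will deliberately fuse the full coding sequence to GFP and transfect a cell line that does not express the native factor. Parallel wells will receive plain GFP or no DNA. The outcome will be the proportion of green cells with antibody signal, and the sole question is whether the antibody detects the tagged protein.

Overlap will be analyzed directly. It becomes circular when used to show that a reporter follows native expression while the antibody also recognizes the reporter product. Here, recognition of an intentional fusion is the question, and the cells contain no native factor.

We will stain all wells together without anti-GFP, image at identical settings, set the threshold from untransfected cells, and divide antibody-positive green cells by all green cells. Staining that follows GFP in fusion wells and is absent from both controls will be taken as detection of the fusion.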